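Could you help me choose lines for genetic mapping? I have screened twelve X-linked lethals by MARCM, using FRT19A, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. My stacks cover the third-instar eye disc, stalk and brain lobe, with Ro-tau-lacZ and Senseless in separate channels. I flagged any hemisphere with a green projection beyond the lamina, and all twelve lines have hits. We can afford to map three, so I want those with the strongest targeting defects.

Rescore before ranking, because your rule could flag a hemisphere with no clones at all. Expect Bolwig's nerve, the larval optic nerve, to be green despite Tub-Gal80. It runs beyond the lamina and would give every line a hit.

1. Image unshocked larvae of the complete genotype. You should see one bundle entering the brain through the stalk. This expectation has only limited, qualitative support, so verify it in your stocks.
2. Find and exclude that bundle in each screen stack. It comes from near the mouth hooks, crosses the disc without having cell bodies there, and ends in the larval optic neuropil. It also carries Ro-tau-lacZ, so double labeling cannot validate a hit.
3. Retain only axons traceable to green cell bodies in the disc. Clone-free discs must score zero.
4. Set aside Senseless-positive R8 cells, which normally project to the medulla, and calculate the fraction of traced R2-R5 axons that overshoot.
5. Score wild-type clones identically, since a few R2-R5 axons near the nerve normally overshoot.

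Map up to three lines that most clearly exceed that baseline.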